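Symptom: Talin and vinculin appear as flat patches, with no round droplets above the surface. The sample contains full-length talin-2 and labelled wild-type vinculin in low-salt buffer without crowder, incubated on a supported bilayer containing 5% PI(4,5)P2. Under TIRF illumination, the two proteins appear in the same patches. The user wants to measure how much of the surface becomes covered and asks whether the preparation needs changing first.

Keep the wild-type vinculin and go ahead with the measurement. Flat clusters are the expected form on this surface.

Vinculin needs both head–tail contacts disrupted, using N773A/E775A with K944Q/R945Q/K1061Q, when it must condense closed talin-2 in solution without another activator. Here the PI(4,5)P2 bilayer supplies the activation, so neither mutations nor crowder are needed. The tail substitutions could even confuse the result, because those residues are implicated in lipid binding.

To measure coverage:

1. Confirm that the bilayer is continuous and fluid by bleaching a trace lipid dye, since membrane defects can collect protein.
2. Image several fields at a fixed time after adding protein, keeping salt and illumination constant.
3. Correct for background and uneven illumination, apply one threshold rule throughout, and divide the cluster area by the total bilayer area imaged.
4. Run a matched bilayer without PI(4,5)P2 to check that clustering depends on the lipid.

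Repeat on independently prepared bilayers and report the variation between them. The absence of droplets in the overlying solution needs no remedy.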